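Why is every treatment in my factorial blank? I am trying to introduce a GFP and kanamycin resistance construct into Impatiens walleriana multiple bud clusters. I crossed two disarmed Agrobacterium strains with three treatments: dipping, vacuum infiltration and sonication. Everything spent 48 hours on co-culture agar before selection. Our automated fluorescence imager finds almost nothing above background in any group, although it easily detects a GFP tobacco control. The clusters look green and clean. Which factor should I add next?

Best answer: Vary the one thing all six groups share, which is the 48 hours. That is a normal co-culture for many plants, but these buds generally give nothing after two days and very little after three to five. At six or seven days, you can hope for roughly a third to express. Nobody has established why they are so slow. With every group near zero, your factorial cannot tell you which strain is better, and changing the imager will not help.

You also need to drop the agar, because a week on a moist surface invites overgrowth. Barely damp filter paper can hold the bacteria back for as long as ten days, which is what makes the wait practical.

Start with 5 mm pieces from cultures that are two to seven months old and have been subcultured monthly. Make up half-strength MS with 30 g/L sucrose and 200 µM acetosyringone at pH 5.4, and resuspend each strain in it to OD600 0.5. Give the pieces a plain 30-minute soak at room temperature, then draw off the suspension. Lay ten in a 100 mm dish containing only filter paper and about 40 µL of that medium. Yes, I mean microliters.

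Leave them for six days at 24°C in the dark, looking in for shriveling or bacterial slime. Then go straight onto bud multiplication medium with kanamycin at 50 mg/L and carbenicillin at 250 mg/L. Shoots take five to eight weeks. Elongate them on the same antibiotics and reduce kanamycin to 35 mg/L to root them.

The support for this timing is narrow, so check it with your strains. Run three, five, six, seven and nine days with four dishes apiece, twice. Image everything at the same interval after inoculation, divide positives by all pieces inoculated, and note browning and overgrowth. Keep the earliest duration that comes close to the best expression and still regenerates well. Revisit vacuum and sonication only after that. Finally, a bright spot is not yet a stable plant, so verify even fluorescence and integration after rooting, and count one line per original piece.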